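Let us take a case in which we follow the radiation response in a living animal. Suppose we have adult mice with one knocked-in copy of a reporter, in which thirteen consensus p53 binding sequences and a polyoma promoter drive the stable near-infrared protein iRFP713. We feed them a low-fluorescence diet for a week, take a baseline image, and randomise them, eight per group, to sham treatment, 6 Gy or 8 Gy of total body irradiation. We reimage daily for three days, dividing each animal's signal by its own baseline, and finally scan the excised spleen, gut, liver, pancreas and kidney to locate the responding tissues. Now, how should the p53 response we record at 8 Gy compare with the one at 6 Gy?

Dividing by baseline cancels each mouse's fixed optical properties and starting expression, but it cannot cancel anything that irradiation changes. Over three days the spleen shrinks, the gut loses epithelium and the animals may lose weight. Dying cells take their reporter with them, while thinner overlying tissue transmits more light. Your shams share none of this. However, both doses deplete the spleen heavily, so much of that error is common to them. The extra gut injury at 8 Gy could flatten the difference there, but it should matter little in liver, pancreas and kidney, where most cells survive this period.

I would also consider biliverdin, which iRFP713 needs to fluoresce and whose supply could change with haem turnover after injury. To reverse your comparison, that supply would have to be limiting and appreciably lower at 8 Gy. This seems unlikely, since iRFP713 uses endogenous biliverdin efficiently and injury tends to increase haem breakdown.

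Could the reporter itself alter the response? Thirteen extra sites at one locus are few beside the thousands of genomic sites that p53 can occupy, and iRFP713 is generally well tolerated. Both dose groups also carry the same allele, so I would dismiss this.

You should expect both irradiated groups to rise above sham over one to three days, with 8 Gy giving the somewhat larger signal. More DNA damage sustains p53 activity for longer, and a stable protein accumulates that output, so any gap should be clearest on days two and three. The dose is only a third higher and the response may be nearing saturation, so the groups may overlap, and you should not expect strict proportionality. Read the result as accumulated reporter output in surviving cells, and use the excised organs to check whether spleen or gut departs from the overall trend.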